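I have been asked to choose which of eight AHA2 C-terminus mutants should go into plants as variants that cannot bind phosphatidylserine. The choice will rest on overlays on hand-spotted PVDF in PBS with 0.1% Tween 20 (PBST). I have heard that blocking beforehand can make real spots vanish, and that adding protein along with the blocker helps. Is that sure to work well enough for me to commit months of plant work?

For this protein fragment and lipid, on PVDF in PBST, the advantage is established, so I can simply use it. A combined 1.5-hour incubation gives clearer, more repeatable spots than blocking followed by an hour with protein, and negative controls stay blank. The longer incubation might supply part of the gain, but that doesn't affect my choice. What matters is that a blank pre-blocked membrane could make me select a mutant that still binds.

I'll spot phosphatidylserine in tenfold steps from 10 to 0.01 mg/mL and dry it for 30–60 minutes. Each membrane will go straight into fresh 3% BSA in PBST already containing one variant at 2 µg/mL, and rock for 1.5 hours at room temperature. Washes, antibodies and an unsaturated exposure follow. Wild type will run alongside, with solvent, a nonbinding lipid and an unrelated protein bearing the same tag as controls.

Better spots don't guarantee every call, and either format can give false positives. I'll shortlist mutants with the combined step and check those by liposome sedimentation before transforming plants.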